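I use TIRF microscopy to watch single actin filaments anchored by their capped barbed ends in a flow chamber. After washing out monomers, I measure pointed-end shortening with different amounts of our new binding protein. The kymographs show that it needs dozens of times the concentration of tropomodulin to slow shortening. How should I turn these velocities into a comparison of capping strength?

Shortening velocities report only subunit loss, and a capper may block addition at roughly a hundredfold lower concentration. Your protein could therefore rival tropomodulin on growing ends.

Flow in 2 µM monomeric actin with each protein, titrating from low nanomolar until you pass the midpoint. Normalize pointed-end growth velocities to actin alone and fit r = 1 − A·c/(K + c), where c is dose, A is maximal inhibition, and K is the midpoint. Report separate rankings for growth and shortening. The precedent is a single protein family, so only your titration can establish a gap.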